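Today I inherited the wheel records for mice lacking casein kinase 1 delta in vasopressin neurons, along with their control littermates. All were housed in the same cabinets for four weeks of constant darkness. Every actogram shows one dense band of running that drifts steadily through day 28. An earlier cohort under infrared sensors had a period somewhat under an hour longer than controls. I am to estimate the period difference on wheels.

I'll estimate one period per mouse over the same stretch of darkness and compare genotypes in the usual way. That means a chi-square periodogram for each record, a line through activity onsets as a cross-check, and the difference between group means with its confidence interval.

I would hesitate if these animals had barely functioning rhythms. When vasopressin neurons lack Bmal1, for instance, a faint home-cage rhythm usually survives, while running often loses its rhythm some 10–20 days into darkness. Analyzing the full record can then assign a period to a mouse that no longer has one. Labs have had mixed results on that, so it is worth looking at the end of one's own records.

Here, every mouse still has a single dense band on day 28, well beyond the time such a loss would be expected. The early and late cycles describe the same stable rhythm, and pooling them simply improves precision. I have no reason to add cohorts or score persistence window by window. Period changes in robust mutants like these generally agree across assays, so I'll report the wheel estimate beside the infrared one.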